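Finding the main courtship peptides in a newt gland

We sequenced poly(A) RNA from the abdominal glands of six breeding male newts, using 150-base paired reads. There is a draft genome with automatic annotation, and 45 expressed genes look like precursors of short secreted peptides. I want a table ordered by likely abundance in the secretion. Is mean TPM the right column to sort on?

Sort on coding-sequence (CDS) coverage, and keep ordinary TPM for comparison. A short precursor's transcript can have a long 3′ untranslated region (UTR) covered far more deeply than its CDS. TPM credits those reads to the gene, so a minor peptide can look dominant. Dividing by transcript length cannot repair such uneven coverage.

1. Make splice-aware genome alignments and correct your candidates' CDS boundaries, which automatic annotation often gets wrong.
2. Calculate depth as aligned bases within the CDS divided by its length. Count overlapping mates once, split multimappers fractionally, and group indistinguishable paralogues.
3. For each male, calculate CDS-based TPM as 1,000,000 × depth ÷ summed depths of all coding genes. Sort on the mean.
4. Compare each candidate's ratio of 3′ UTR depth to CDS depth with those of similarly long transcripts. There is no accepted cutoff.
5. Open the leaders and big movers in a genome browser, looking for reads across the mature peptide region.

Where UTR reads explain a disagreement, prefer the CDS order. The supporting evidence is thin, and RNA misses translation, processing and stability, so test the secretion by mass spectrometry if you can.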